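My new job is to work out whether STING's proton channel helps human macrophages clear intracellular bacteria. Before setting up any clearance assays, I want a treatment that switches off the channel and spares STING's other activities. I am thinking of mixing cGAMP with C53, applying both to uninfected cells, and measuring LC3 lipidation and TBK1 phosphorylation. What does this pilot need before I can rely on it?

Above all, I must image STING against GM130 for two hours after cGAMP, with and without my C53 dose. Co-treatment keeps STING out of the Golgi in fibroblasts and U2OS cells, though not in every lab's hands, so I should expect that in macrophages and look. Phospho-TBK1 can survive this block, which might itself eliminate lipidation.

If STING crosses the Golgi normally, I can keep the mixture. If it stalls, I will add C53 after Golgi arrival, ahead of lipidation, and image again. If it still stalls, I will withhold any channel claim.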